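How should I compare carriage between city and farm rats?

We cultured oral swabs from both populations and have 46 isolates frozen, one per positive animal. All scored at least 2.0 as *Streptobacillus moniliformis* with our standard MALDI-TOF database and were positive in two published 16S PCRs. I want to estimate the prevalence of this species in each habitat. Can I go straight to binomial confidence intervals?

Close *Streptobacillus* species share many protein peaks and primer sites. If your database lacks a sister species, that organism can score above 2.0 as *S. moniliformis* and pass both PCRs, even though distant relatives fail clearly. Rats can carry such lineages, so your counts could combine species with different habitat distributions.

Check the database's species list first. If the nearest relatives are missing, your present counts describe culture-positive *Streptobacillus* carriage.

For species prevalence, sequence nearly all of 16S, including the first 300 bases. True members should match the type strain at roughly 99.8% or better, and a 98% cutoff is too loose. Then build a bootstrapped maximum-likelihood tree from aligned, concatenated *groEL*, *recA* and *gyrB*, including type strains and confirmed isolates. Count only animals whose isolates fall within the species cluster. Decide borderline cases by average nucleotide identity, using the 95–96% boundary, and then calculate your intervals.

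The frequency of this misidentification is unknown, and labs report mixed results. Tabulate sequence identifications against your original calls to see whether it affects your collection.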